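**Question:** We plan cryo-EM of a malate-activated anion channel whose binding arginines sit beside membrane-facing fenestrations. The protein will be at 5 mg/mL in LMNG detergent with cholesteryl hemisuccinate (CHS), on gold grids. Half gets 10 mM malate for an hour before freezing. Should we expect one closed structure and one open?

**Best answer:** Both halves share an additive that you never vary. Anything crowded around a protein can steer it through weak contacts alone. Iodixanol, for instance, is added to collagen only to improve its optics, yet stops it gelling.

Your equivalent is CHS, which accumulates in micelles. Expect two similar, blocked structures, making malate look ineffective. The sterol can sit in the fenestrations with its succinate on the arginines, probably excluding even abundant malate and trapping lipid plugs.

Leave CHS out from solubilisation onward, keep everything else fixed, and collect both conditions. Classify without symmetry on the pore and fenestrations, comparing lipids and side chains, since backbones may differ by only about 1 Å. Turn to bilayers and voltage only if that changes nothing.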